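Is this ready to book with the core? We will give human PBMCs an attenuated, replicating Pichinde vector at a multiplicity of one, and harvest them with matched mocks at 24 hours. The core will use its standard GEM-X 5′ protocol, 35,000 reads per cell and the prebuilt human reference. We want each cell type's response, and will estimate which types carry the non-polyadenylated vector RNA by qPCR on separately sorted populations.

It is nearly ready, but you have sent one measurement to a separate assay as though the main one couldn't make it. When a target lacks the feature that a method selects for, people tend to leave it out of the analysis too. Selection is seldom absolute, however, and whatever gets through stays hidden because nobody asks for it to be counted.

Your libraries will contain vector reads, which the human reference will leave unassigned. The qPCR will give only population averages, so you would lose the distinction between a cell that contains vector and a neighbour responding to its cytokines.

Despite the missing tails, the kit's own oligo-dT picks up Pichinde vector RNA in about one monocyte in three at your dose and time. It may prime inside the RNA, but the mechanism is unsettled. Keep the bench protocol, and ask the core to build a reference with the NP, GP, L, Z and transgene coding sequences annotated as extra genes. Run every sample against it, confirm that mocks are blank, and inspect exposed lymphocytes and empty droplets for background. Then compare positive, exposed negative and mock cells within each type, allowing that some negatives will be missed infections.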